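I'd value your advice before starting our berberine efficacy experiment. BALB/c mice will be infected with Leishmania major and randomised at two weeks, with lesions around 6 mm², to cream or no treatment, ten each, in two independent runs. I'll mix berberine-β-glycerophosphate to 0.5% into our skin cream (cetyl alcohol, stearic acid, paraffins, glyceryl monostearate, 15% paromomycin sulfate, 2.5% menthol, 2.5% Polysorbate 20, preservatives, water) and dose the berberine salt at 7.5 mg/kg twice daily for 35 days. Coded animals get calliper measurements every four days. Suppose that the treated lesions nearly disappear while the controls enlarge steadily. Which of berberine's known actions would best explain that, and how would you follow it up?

Before choosing a mechanism, I need to look at what differs between the groups. One gets the whole cream and the other gets nothing, so any ingredient could be responsible. Menthol might have a modest effect or help other compounds penetrate, though I wouldn't expect it to clear a progressive lesion in BALB/c mice. But the base also contains 15% paromomycin sulfate. That is an antileishmanial drug, at the concentration used to treat cutaneous leishmaniasis topically, and L. major is generally susceptible.

How much would they get? A 20 g mouse needs 0.15 mg of your berberine salt, which means about 30 mg of cream. That carries roughly 4.5 mg of paromomycin sulfate, thirty times the berberine dose, onto a small lesion twice daily for five weeks. It could readily produce the entire result with berberine contributing nothing. Randomisation, coding and a second run won't separate the two, because every mouse given berberine also gets paromomycin.

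Berberine might act through parasite mitochondrial damage, oxidative stress or altered macrophage responses, but shrinking lesions here wouldn't be evidence for any of these.

Since you haven't started, I'd make a paromomycin-free base and run four groups: base alone, base with berberine, base with paromomycin, and base with both. Keep the menthol and the amount applied constant, and measure parasite burden in the lesion and draining node at the end. Berberine against base answers your efficacy question. The combination against paromomycin tests for added benefit, although you may need a lower paromomycin concentration to leave room for improvement.

So the best explanation for that result would be the paromomycin. Test berberine without it, and pursue mechanisms only if it beats its own vehicle.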